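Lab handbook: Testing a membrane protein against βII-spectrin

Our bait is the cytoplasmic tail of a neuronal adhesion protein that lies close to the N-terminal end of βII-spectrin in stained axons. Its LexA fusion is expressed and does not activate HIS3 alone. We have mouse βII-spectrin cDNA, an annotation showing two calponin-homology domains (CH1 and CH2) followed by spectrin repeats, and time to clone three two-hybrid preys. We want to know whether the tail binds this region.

A quick panel cut between domains could report "no binding" for a real partner. The first helix of CH2 can suppress binding, so the whole region, CH2 alone and a CH1 deletion all carry the same potential inhibitor. One prey must start inside CH2.

1. Mark individual helices on a structure or alignment, because domain annotations do not show where this cut belongs.
2. Clone residues 185–411 first. This removes CH1 and the first CH2 helix, which can turn a barely detectable interaction into a strong one. It keeps the remaining CH2, the linker and the first repeat, since sites can straddle their junctions.
3. Clone 169–411, which restores the helix. The shared endpoint isolates the helix's effect, and this prey also covers partners that need intact CH2.
4. Use 1–411 as the third prey if CH1 binding is plausible. Otherwise use 231–349, which spans the junction and helps narrow the site.
5. Plate each with bait and with empty bait vector across 0–200 mM 3-aminotriazole (3AT), including 1, 2, 5 and 10 mM. Weak and strong pairs can look alike without 3AT. Record tolerance as a ranking, since it does not measure affinity.
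6. Check weak preys by immunoblot, because a missing protein also gives poor growth.
7. Test positives against bait point mutants, and try equivalently truncated paralogues. Cutting into a fold can make a prey sticky.
8. Seek independent evidence and test cellular relevance separately. A two-hybrid interaction may fail in pull-downs or be unnecessary for the bait's function.

If 185–411 specifically tolerates much more 3AT than an expressed 169–411, report that the helix inhibits the interaction in yeast. Physical masking of the site remains an inference.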